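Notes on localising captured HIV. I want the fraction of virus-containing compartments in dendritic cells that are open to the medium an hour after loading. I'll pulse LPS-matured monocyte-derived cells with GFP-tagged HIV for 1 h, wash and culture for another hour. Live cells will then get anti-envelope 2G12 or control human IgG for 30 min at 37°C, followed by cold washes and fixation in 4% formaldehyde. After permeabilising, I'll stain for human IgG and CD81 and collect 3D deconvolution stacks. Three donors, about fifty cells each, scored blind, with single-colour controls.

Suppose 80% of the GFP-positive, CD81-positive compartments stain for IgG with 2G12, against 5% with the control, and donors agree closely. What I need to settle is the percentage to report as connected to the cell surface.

The antibody step is at 37°C. Surface-accessibility staining depends on chilling cells to stop membrane traffic, and here the cold comes only at the washes. Could 2G12 reach closed compartments? On ice that would be negligible, but thirty warm minutes allows uptake, vesicle fusion, and pockets opening or sealing. Mature dendritic cells have reduced macropinocytosis but retain receptor-mediated endocytosis. Antibody could also bind exposed virus that is then internalised.

The 5% control doesn't exclude this, because irrelevant IgG isn't retained and concentrated on virions. Donor agreement doesn't either, since all share the protocol.

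So 80% is the fraction reached by antibody over 30 minutes at 37°C. It probably overestimates the fraction open at one hour, by an unknown margin, and subtracting 5% won't correct it.

Repeat with cells chilled at the one-hour point, stain at 4°C, wash cold and fix. Include labelled transferrin to confirm that uptake has stopped, and a longer cold incubation to check that labelling plateaus. Report that percentage as surface-connected; this design doesn't supply one.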